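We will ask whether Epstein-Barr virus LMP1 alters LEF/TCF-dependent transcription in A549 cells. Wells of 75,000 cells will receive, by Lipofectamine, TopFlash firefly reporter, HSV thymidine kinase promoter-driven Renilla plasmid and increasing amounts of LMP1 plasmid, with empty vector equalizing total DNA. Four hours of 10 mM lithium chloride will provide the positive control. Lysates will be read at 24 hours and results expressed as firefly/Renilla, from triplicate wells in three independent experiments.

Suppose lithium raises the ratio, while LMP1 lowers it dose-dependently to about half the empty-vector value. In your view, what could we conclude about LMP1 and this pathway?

The obvious reading is that LMP1 represses LEF/TCF-dependent transcription. However, LMP1 strongly activates NF-κB and MAP kinase signalling, and the thymidine kinase promoter is not reliably indifferent to such stimulation. A mere doubling of Renilla would halve the ratio with firefly unchanged, and would also track LMP1 dose. Lithium shows that TopFlash responds, but neither it nor equalized DNA tests the denominator.

Inspect both raw signals across doses, run mutant-site FopFlash in parallel, and check endogenous AXIN2. Falling TopFlash with steady Renilla and FopFlash would support repression, whereas rising Renilla with steady firefly would indicate a normalization artefact. For now, only the lower ratio is established, and pathway inhibition cannot be claimed.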